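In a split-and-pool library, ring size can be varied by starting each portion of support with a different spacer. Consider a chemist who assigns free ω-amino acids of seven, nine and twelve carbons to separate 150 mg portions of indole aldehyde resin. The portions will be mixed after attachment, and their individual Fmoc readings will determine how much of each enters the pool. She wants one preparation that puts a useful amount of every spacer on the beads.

Fmoc readings reflect only the spacer captured as an imine and fixed by reduction, and imine formation releases water. The choice of dehydrant consequently matters in every portion. These sparingly soluble spacers react in three parts acetic acid to two parts methanol, with no need to prepare esters or salts. Although such acidity suggests trimethyl orthoformate, a generous charge of molecular sieves affords approximately three times the substitution.

Combine each portion with 5 g of 3 Å pellets in 5 mL of anhydrous methanol, followed by a solution of spacer (20 equivalents) in glacial acetic acid (7.5 mL). Shake at 37 °C for 18 hours and separate the suspension from the pellets. Reduce it with sodium cyanoborohydride (30 equivalents in 2.5 mL of anhydrous methanol) for another 18 hours at room temperature. This step requires hood venting for hydrogen and HCN, and disposal as cyanide waste.

The benefit is not well mapped across chain lengths. Wash, Fmoc-protect and assay the portions individually, protect their carboxyls with trityl chloride, and pool equal molar amounts.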